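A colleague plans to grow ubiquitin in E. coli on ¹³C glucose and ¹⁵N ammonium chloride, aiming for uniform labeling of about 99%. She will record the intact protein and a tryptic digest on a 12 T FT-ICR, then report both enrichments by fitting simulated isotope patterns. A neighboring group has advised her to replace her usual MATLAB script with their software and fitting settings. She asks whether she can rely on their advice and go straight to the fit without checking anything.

She can rely on the advice if it is to use js-emass and match peaks within 1 ppm. That fit works on FT-ICR spectra of exactly her kind of sample, both intact and for most tryptic peptides. She should not skip the brief mass check, however, because a change of software does not by itself guarantee correct masses.

The reason for leaving her script is that MATLAB's isotopicdist, with abundances edited to nearly 100%, can put peptide peaks more than 5 ppm out of place and protein peaks more than 15 ppm. Her instrument, well calibrated, is good to 1 ppm. Fourier settings chosen for natural abundance may be responsible, but that is unproven, so retuning them is no assured cure.

Nor can she absorb the error in a wider tolerance. Exchanging ¹³C for ¹⁵N barely moves the centroids and leaves the envelope's shape intact, so at 5 ppm a wrong pair of enrichments can outscore the right one. Even 2 ppm admits a broad range.

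I would have her proceed as follows.

1. Calculate the fully labeled mass by adding 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass. For ubiquitin's 378 carbons and 105 nitrogens, the addition is 483.9568 Da.
2. Simulate 100% enrichment and confirm that the lightest peak agrees well within 1 ppm. Any program other than js-emass must also match the js-emass centroids at 99%. If it misses either test by about 1 ppm or more, change to js-emass and redo the 100% test.
3. Calibrate the spectra to 1 ppm.
4. Scan both enrichments in steps of 0.1 percentage point, matching within 1 ppm, and take the pair with the lowest root-mean-square intensity error.
5. Favor large, intense peptides, and set aside minima on the grid's boundary.

She should adopt js-emass, spend a few minutes confirming its mass, and then fit.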